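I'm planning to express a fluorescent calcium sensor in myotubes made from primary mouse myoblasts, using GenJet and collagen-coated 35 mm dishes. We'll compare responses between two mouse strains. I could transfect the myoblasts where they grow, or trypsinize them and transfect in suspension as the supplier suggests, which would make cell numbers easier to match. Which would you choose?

Your options differ in whether the cells are uprooted just before they have to build something together. Cells still coping with that upheaval often build badly, and the deficit looks intrinsic. Stem-cell-derived brain endothelial cells, replated without an attachment-promoting drug, make a weakened barrier, so supporting cells that merely repair it appear to induce it.

For you, the vulnerable job is fusion. In the C2C12 line, GenJet transfection in suspension gives sparse, small myotubes with little expression, perhaps because detachment and polymer stress the cells. I can only suspect this in primary cultures, but it could leave you with weak signals that you would put down to the mice.

I'd transfect them attached, near 95% confluence. Start from the C2C12 recipe: 2 µg DNA and 8 µL GenJet, complexed for 15 minutes in 200 µL serum-free DMEM, added to cells under a separate 200 µL. Give them 20 minutes at 37°C, add 2 mL growth medium, and move to differentiation medium about 3.5 hours later. Before committing your cells, try both routes beside an untransfected dish for each strain, and confirm that the attached route preserves fusion and gives enough signal.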